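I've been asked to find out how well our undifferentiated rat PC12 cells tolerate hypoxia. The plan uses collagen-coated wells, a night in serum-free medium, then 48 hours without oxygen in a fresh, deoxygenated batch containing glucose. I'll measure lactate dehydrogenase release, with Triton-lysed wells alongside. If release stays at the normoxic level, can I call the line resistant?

A failed assay would also look flat, but the lysed wells cover that. What bothers me is that the preparation may slow the cells down before the challenge starts. Tolerance of scarcity depends on consumption, so tolerance measured at rest says little about cells at work.

A night without serum could lower protein synthesis until glycolysis meets the ATP bill. I'd then credit the line with a resistance that my protocol had created.

Human neuroblastoma cells can be largely spared from hypoxia by serum starvation, probably for this reason. The evidence is from a single line, and other labs' results go both ways, so I must test PC12 directly. I'll add unstarved cultures in their full-serum growth medium, gassed for about 15 hours, and sample both sets at 24, 48 and 72 hours with matched blanks and normoxic controls. If only the serum-fed cells are injured, I'll drop the word "resistant" and keep full serum in future exposures.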